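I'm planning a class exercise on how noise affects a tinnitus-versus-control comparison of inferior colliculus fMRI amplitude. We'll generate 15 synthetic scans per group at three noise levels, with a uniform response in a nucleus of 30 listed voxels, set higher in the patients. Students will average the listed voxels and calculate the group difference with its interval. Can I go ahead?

Using one boundary throughout can hide uncertainty, because replicates never test a choice they all share. Repeated simulations of a ring-shaped peptide, for example, can agree on a wrong shape because all face the same barrier. In real scans, a tinnitus increase seen with hand outlines and top voxels can disappear with a template and fixed voxels, the outline seemingly mattering most.

But that requires more than one defensible boundary or voxel set. Your nucleus is, by construction, exactly the listed voxels, and the students average them all. The only uncertainty is the noise you add, which their intervals estimate. Run it as planned, and have them compare each interval with the difference you built in.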